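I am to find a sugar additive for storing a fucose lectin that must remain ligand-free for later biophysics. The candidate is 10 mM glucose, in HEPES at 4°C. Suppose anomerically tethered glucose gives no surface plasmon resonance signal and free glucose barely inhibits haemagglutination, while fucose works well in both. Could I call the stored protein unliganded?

I needn't worry about an inactive batch, given the fucose responses. What bothers me is counting two negatives separately when a single weakness could produce both. Two drugs can both understate a fungus's need for the enzyme they target, possibly because neither inhibits it fully inside the cell.

My chip misses pockets that bury the anomeric hydroxyl, and inhibition misses sites that don't hold red cells. A site with both properties would leave me describing occupied protein as empty.

So I couldn't conclude that: a sugar failing both tests can bind as tightly as fucose. I'll measure free glucose by calorimetry, using 50 µM lectin and twenty 2 µL injections of 50 mM sugar, subtracting dilution heats and repeating any flat trace at another temperature. I'll accept glucose only if its occupancy, [sugar]/(Kd + [sugar]), is negligible at 10 mM.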